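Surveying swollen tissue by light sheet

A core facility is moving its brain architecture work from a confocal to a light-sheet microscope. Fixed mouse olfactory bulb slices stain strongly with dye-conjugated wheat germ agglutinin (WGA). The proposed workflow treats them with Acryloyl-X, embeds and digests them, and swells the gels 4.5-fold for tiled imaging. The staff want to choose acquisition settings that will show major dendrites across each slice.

The dye in this workflow rides on a lysine-poor protein, while the anchor depends on amines. Much of the WGA may therefore leave the gel, and no microscope can recover it. Expansion by 4.5 already dilutes signal about 91-fold, and incomplete retention multiplies that loss. Neither strong initial staining nor antibody retention figures predict the outcome.

The preparation should place the pattern on a molecule that joins the polymer. These amounts are unvalidated starting points.

1. Permeabilize mildly, apply biotinylated WGA at 5–20 µg/mL at least overnight, and wash.
2. Apply acrylamide-modified streptavidin at 10–20 µg/mL overnight and wash, keeping free biotin out. This must precede gelation.
3. Treat with Acryloyl-X, gel, digest and wash out the protease.
4. Apply a biotin-coupled fluorophore at about 1 µM overnight, then wash and expand.

Because experience is mixed across laboratories, test this beside direct-label and no-WGA slices, and choose settings from the expanded gels. Inspect signal against depth, since labeling may reach only tens of micrometers into the tissue. A dim center calls for thinner slices or longer incubations.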